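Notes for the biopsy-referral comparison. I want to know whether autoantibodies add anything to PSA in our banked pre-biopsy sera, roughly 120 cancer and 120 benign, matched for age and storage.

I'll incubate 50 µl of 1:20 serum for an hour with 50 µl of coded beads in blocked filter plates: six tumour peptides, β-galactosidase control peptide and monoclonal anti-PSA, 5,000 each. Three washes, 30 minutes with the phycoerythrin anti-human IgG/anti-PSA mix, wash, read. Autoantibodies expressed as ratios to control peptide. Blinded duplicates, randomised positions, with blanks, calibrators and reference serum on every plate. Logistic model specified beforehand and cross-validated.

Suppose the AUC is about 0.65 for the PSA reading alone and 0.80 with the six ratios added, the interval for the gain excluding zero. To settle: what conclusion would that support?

A gain in AUC is meaningful only if the PSA comparator is fairly measured. Here the anti-PSA bead meets both patient serum and labelled anti-human IgG, so any human IgG sticking to it, including anti-mouse antibody, will be read as PSA. Calibrators would not reproduce this patient-specific background, and it could weaken the baseline. To explain the whole gain, however, properly measured PSA would need an AUC approaching 0.80 in these men. That is unlikely in a referral population, where raised PSA selects both the cancer and benign groups and AUCs of roughly 0.6 to 0.7 are usual. The observed 0.65 gives little sign of a badly degraded comparator, and strong anti-mouse interference should affect only a minority of sera.

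Competition within the shared well is another possibility. The beads capture different targets, and unbound serum IgG is washed away before detection, so it cannot exhaust the detection reagent. The control peptide ratio will not cancel nonspecific binding perfectly, since peptides differ in stickiness. But the remainder would have to track cancer status strongly to generate a gain of 0.15. With both groups sampled before biopsy, matched for age and storage, and randomised across positions, it is more likely to add noise.

The result would therefore support the conclusion that the six autoantibody ratios, taken together, add real discrimination to PSA between cancer and benign biopsy findings in this referral population, with a cross-validated AUC gain of about 0.15. If the clinical PSA values are on file, substituting them is an easy confirmation of the size of that gain. The conclusion does not extend to every peptide contributing, to population screening, or to safely avoiding biopsies, which would require testing the fixed model and a chosen threshold in an independent cohort.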